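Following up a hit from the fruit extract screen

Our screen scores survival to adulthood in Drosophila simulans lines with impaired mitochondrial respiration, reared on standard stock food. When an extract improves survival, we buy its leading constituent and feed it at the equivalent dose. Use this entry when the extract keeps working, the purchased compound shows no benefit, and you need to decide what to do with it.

Retest with and without nipagin before reformulating or discarding the compound.

1. Check the recipe. Nipagin (Tegosept) can harm mitochondria and may hide a compound's benefit even when the extract works.
2. Run compound, extract and unsupplemented vials in replicate on both foods at unchanged doses. Unsupplemented vials separate rescue from relief of toxicity.
3. Include healthy flies throughout, because their losses expose adverse effects.
4. Compare the compound's gain over its matched control between foods. A clearly greater gain without nipagin indicates masking, which needs confirming because evidence comes from only one mutant.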